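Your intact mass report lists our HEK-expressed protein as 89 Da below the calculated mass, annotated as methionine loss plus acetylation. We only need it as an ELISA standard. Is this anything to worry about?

No, this is normal processing, and you can go ahead and use the protein as your standard. Human cells commonly remove the starting methionine, which subtracts 131 Da, and acetylate the new N terminus, which adds 42 Da. That gives the 89 Da deficit against a mass calculated from the full sequence. It is especially common when the second residue is alanine or serine, and the natural protein in your samples may well be processed the same way.

The mass change is too small to affect your concentrations, at about 0.3% for a 30 kDa protein. The one exception for antibody binding is a capture or detection antibody raised against the extreme N terminus, so glance at the immunogen on the datasheets. If that applies, compare the standard with a reference material or native sample before relying on absolute values.

Your accuracy will depend much more on how you prepare the standard:

1. Measure the stock concentration by A280 with the calculated extinction coefficient, before adding any carrier, and allow for purity.
2. Freeze single-use aliquots at −80°C, and make working dilutions in low-binding tubes with 0.1 to 1% BSA to limit adsorption.
3. On the first plate, check that a serially diluted real sample runs parallel to the standard curve, and that spiked standard gives roughly 80 to 120% recovery.

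Keep a few aliquots back so you can calibrate the next batch against this one.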